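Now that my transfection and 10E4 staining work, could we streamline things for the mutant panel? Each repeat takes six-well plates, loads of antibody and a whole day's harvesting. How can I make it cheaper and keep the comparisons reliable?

Move to 24-well plates for transfection and a 96-well V-bottom plate for staining. A nearly confluent well usually gives 100,000 to 300,000 cells, enough for flow, and multichannel washes remove most of the handling. Scale cells, DNA and reagent to one fifth of your six-well amounts, and dilute all plasmids to the same concentration so that setup is uniform.

Keep your working detachment method, ideally EDTA or enzyme-free buffer, since trypsin strips proteoglycans. Transfer cells straight into the staining plate, spin at 400 g for three minutes and keep everything cold. Skip counting individual samples if the wells look similar, and harvest one plate at a time so none sits too long.

Stain in 25 to 30 µl, which cuts antibody use about fourfold compared with 100 µl. Titrate 10E4 once in that volume on your brightest sample, and choose the lowest concentration near the plateau, because limiting antibody compresses differences. Use one master mix per run and include a viability dye. Unstained and isotype controls can come from pooled spare cells, with one heparinase-treated well to show specificity.

For reliability, put wild type, empty vector and untreated cells on every plate and express each mutant's background-subtracted median relative to its own plate's vector control. Duplicate wells on three separate days are worth more than many wells on one day, and the days are your replicates. Shuffle positions between repeats and reuse saved cytometer settings. If you have a tag or reporter, compare cells at matched expression, and confirm protein levels for apparently inactive mutants, which may simply be unstable.

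Be careful about economising with PEI. It can lower surface heparan sulfate, so a protein that slows the loss appears to raise it, even at matched doses. If you use PEI, check once that wild type still exceeds vector and untreated cells with a reagent such as Lipofectamine, verifying that it leaves vector staining at the untreated level. Report an effect seen only with PEI as PEI-dependent.

Before committing the panel, run vector, wild type and one mutant in both formats. If the effect holds and you collect about 5,000 cells in the final gate, switch over. Use 12-well plates if recovery falls short. Transfecting directly in 96-well plates is worthwhile for dozens of mutants, but expect more variation and fill the outer wells with PBS.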